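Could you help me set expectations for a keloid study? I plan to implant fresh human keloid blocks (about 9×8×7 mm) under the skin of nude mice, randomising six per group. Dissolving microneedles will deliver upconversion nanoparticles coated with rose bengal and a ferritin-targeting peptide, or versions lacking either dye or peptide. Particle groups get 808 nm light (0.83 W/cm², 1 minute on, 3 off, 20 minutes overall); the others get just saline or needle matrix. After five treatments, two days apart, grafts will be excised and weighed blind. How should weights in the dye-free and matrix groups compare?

The dye-free group differs from the matrix group in receiving both particles and light, so either would have to remove appreciable tissue to separate the weights. Each block starts at roughly 0.5 cm³, or half a gram. With six grafts per group and variable resorption, a difference of roughly 20 to 30%, around 100 mg, would probably be needed to stand out.

Laser heating is the first candidate. Twenty minutes of cycling gives five minutes of exposure, or about 250 J/cm² per session. However, unpigmented tissue absorbs weakly at 808 nm, and water absorbs roughly twenty times less than at 980 nm. Assuming deposition of roughly 0.2 to 0.4 W/cm³, one minute adds about 3 to 6 °C before cooling is counted. Heat spreads over several millimetres in a minute or two, so the three-minute pauses should prevent much accumulation. Starting from about 33 to 35 °C, the graft should peak briefly near 40 °C. Substantial killing would require many minutes in the mid-forties or higher, so shrinkage from heat is unlikely.

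The particles are the second candidate. Microneedles typically deliver only micrograms to tens of micrograms, mostly within the first millimetre, and these particles absorb too weakly to add much heat. Their upconversion efficiency is likely well below 1%, and without rose bengal there is no efficient sensitiser to turn that emission into singlet oxygen. Ferritin binding alone should not destroy tissue, and any local iron release is unlikely to remove a fifth of a collagen-rich block in about ten days.

The dye-free and matrix grafts should therefore weigh about the same, within experimental scatter, although both may lose some weight after implantation. A surface temperature reading during the first session would confirm the heating estimate. Similar weights would support attributing any additional shrinkage with the complete particles to rose bengal-dependent action.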